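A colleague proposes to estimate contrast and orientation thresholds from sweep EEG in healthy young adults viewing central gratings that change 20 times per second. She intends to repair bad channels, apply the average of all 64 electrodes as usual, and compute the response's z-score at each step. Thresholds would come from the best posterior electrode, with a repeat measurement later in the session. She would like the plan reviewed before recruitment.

One step should change. For these recordings, a reference confined to the back of the head produces higher z-scores than the 64-electrode average, and her repeated thresholds will tend to agree better. It probably works by discarding proportionally more noise than response.

The reference should contain Oz, even though the response is greatest there. Her choice of a single best electrode can stay, as averaging the re-referenced cluster would yield zero. Approve the plan with this amendment: after channel repair, subtract (O1 + O2 + Oz + POz + Iz)/5 from every channel.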